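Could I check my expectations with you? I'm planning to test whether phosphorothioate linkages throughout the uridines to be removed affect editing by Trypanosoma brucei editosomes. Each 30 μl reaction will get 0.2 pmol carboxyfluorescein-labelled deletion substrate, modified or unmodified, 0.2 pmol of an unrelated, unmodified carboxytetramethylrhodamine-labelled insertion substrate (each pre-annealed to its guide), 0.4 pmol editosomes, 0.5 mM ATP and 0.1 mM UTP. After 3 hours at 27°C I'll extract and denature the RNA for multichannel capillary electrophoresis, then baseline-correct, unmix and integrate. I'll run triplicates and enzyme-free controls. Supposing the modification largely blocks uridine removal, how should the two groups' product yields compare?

My first expectation is much less fully edited deletion product with the modified substrate, and about the same insertion yield in both groups, since the insertion substrate hasn't changed.

They do share a tube, though, so could stalled phosphorothioate RNA tie up editosomes and drag insertion down too? That would need enzyme to be scarce and the modified RNA to hold it much longer than normal. You have 0.4 pmol of editosomes, so even permanent one-to-one trapping by all 0.2 pmol would nominally leave one complex per insertion substrate. The unmodified group carries the same competing RNA load, and three hours gives plenty of time to react. I wouldn't expect more than a modest shift. As for fluorescein leaking into the rhodamine channel, you're unmixing the signals and separating the products by size, so that shouldn't create a difference either.

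So I'd stay with your expectation. The fluorescein channel should show sharply reduced deletion product, with more RNA retaining its uridines, while the rhodamine channel shows similar insertion yields.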